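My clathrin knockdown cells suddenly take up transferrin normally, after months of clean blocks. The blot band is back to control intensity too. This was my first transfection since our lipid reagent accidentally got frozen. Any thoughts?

The frozen lipid reagent is almost certainly the culprit. Freezing can aggregate cationic lipid formulations and ruin delivery even when the liquid looks normal. With clathrin back at control levels, normal transferrin uptake is exactly what you would expect, so your assay is probably fine.

1. Get a fresh tube, or borrow one that is working for someone else. Vortexing or using more of the frozen stock is unlikely to restore reliable delivery, and extra lipid adds toxicity.
2. Repeat your usual protocol with the same siRNA, cell density and timing, including the second transfection if you normally do one. Changing only the reagent gives you a clear answer.
3. If you want proof, include one well with the frozen reagent and, if available, one with fresh reagent and a fresh siRNA aliquot. That last well saves you another week if the siRNA also turns out to be bad.
4. Blot at your usual time point before committing to a large uptake experiment. For an earlier indication, a cell-death control siRNA such as PLK1 should give obvious rounding within about 24 to 48 hours when delivery works.

If fresh reagent restores the knockdown, discard the frozen tube and carry on. Record this run as a failed transfection, and warn anyone else who has used that tube since it froze.

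If only the fresh siRNA works, replace your working stock and store it in small aliquots. If neither works, check the cells next by thawing an earlier passage and testing for mycoplasma, and make sure the complexes are still being formed in serum-free medium.

It is also worth finding out how the tube froze. If it happened in the fridge, keep the replacement away from the back wall and cooling plate, and check any other lipid reagents stored beside it. Most belong at 2 to 8°C, and a "do not freeze" label on the box helps prevent a repeat.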